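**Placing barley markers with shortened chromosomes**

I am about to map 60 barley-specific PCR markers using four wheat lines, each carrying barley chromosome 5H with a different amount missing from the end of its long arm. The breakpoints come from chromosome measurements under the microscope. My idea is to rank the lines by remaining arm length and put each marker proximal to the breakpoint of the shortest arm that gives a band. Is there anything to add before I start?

**Best answer:** Add a test of the ranking itself. The microscope measures an arm's length, whereas PCR detects sequence anywhere in the genome, and the two can disagree. In bread wheat, line 1AL6 is listed at 0.56 yet keeps some markers that 1AL3, at 0.61, has lost. Your rule would wrongly call those proximal. Whether barley stocks share this problem is not established, so the wheat advice is a starting point.

1. Pick about 10 markers with known linkage positions along the arm, including several beyond the outermost breakpoint.
2. Run them on all four lines. Include wheat with intact 5H, wheat without barley chromatin and a DNA quality control.
3. Arrange the lines from longest arm to shortest. Once a marker disappears, it should stay absent in every later line.

If a band reappears, the pattern alone cannot tell you which line is wrong. Compare both with the linkage order, and treat the inconsistent line as supplementary. Then apply your scoring rule to the lines whose losses nest in breakpoint order.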